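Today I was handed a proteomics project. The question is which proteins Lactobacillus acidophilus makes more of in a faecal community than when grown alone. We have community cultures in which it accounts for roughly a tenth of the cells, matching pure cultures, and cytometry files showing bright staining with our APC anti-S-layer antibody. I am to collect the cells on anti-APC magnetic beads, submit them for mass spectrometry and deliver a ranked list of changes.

My ranking depends on whose proteins reach the instrument. Other species can adhere to the lactobacilli and stay through the column washes. Peptides they share with my target could then look like increased expression.

I will detach them after antibody and bead binding. I will wash, remove every trace of supernatant because serum inhibits trypsin, and hold the cells in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Column loading, three washes and elution away from the magnet follow. The label and beads should stay on.

A pilot split with and without enzyme will tell me whether non-fluorescent events in the eluate decline while recovery holds. Poorer recovery would mean a briefer digest. I also need plating and sequencing, as cytometry counts mixed clumps as positives.

The effect on the proteome is unmeasured, though surface proteins probably get trimmed. My pure cultures must therefore undergo identical labelling, digestion and capture, or I could mistake trimming for regulation. Both sets will be washed in protein-free buffer before lysis.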